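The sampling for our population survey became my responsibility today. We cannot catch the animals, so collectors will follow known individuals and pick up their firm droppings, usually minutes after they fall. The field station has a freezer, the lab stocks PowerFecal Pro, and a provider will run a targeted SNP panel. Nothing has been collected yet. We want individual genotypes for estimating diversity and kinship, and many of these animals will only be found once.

With one chance per animal, what matters most is what collectors do on the spot. My instinct is to freeze the pellets and shave off the outside later, since the host cells are there. But that can cost well over half the loci even with fresh material. Washing the cells off before freezing should get me much nearer to tissue quality, so this is my plan.

1. I will issue tubes wide enough for a pellet to tumble, each holding 800 µL of CD1 lysis buffer.
2. Collectors will add one pellet promptly, within about two hours of defecation, then cap and shake to wash every side without breaking it. I must demonstrate this, because a pellet that merely sits in buffer gives little benefit.
3. They will take the pellet out and keep the liquid.
4. The wash will stay cold and reach −20°C as soon as possible. It will travel frozen, and I will extract within a month, since longer storage is untested.
5. I will put the liquid straight into the kit's first step, using an hour at 65°C and seven minutes of vortexing at maximum speed. At the end I will elute in 100 µL and concentrate to 50 µL.

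How hard and how long should people shake? I will settle that beforehand in a small pilot with several pellets from each of a few animals, then have everyone do it identically. The pilot also checks our species and climate, as support for washing is narrow. Dry, old or soft droppings, or unfrozen storage, would need their own test.

DNA yield will include microbes and food, so I will judge samples by uncalled loci divided by panel loci. I want the mean, the worst cases and the fraction passing our threshold. Calls can also be wrong, so I will compare replicate pellets.

Where washing proves impractical, we can swab fresh surfaces and accept some bad failures, or store pellets in ethanol, remove them, and spin down the sediment for extraction.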